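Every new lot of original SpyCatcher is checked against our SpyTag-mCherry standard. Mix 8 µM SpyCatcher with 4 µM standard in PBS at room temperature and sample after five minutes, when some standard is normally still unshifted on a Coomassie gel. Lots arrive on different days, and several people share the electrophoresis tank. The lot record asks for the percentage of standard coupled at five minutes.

1. Secure the tank and assemble the gel before mixing. SDS and heat may only interrupt coupling, so the partners need prompt separation.
2. At five minutes, add SDS buffer, heat at 95 °C for five minutes and run at once. Conjugate formed in a waiting tube is permanent and inflates the result.
3. Give each day's lots their own gel, including equally loaded unreacted standard. Saving tubes for a shared gel can flatter earlier lots.
4. Record 100 × (1 − U/U0), with U the sample's unshifted band intensity and U0 the unreacted standard's.
5. If storage is unavoidable, consider adding a large excess of SpyTag peptide before heating to consume spare SpyCatcher, then freezing at −80 °C. This precaution is unproven, and the effects of storage time and temperature are unknown.
6. Validate any storage first, including thawing. Fresh and longest-stored aliquots must agree within replicate variation. Separately denatured partners, mixed and run both fresh and stored, must give negligible conjugate, since any they give arose after denaturation.
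7. Enter unvalidated stored results as "at most" values and redo the test, because no reliable correction factor exists.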